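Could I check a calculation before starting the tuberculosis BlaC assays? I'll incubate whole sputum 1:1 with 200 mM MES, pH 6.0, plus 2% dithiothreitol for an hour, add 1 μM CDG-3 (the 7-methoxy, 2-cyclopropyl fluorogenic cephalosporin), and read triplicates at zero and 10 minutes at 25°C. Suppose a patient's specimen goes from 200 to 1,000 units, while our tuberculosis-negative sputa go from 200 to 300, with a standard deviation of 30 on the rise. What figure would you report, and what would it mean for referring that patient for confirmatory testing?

I'd start with the rises, since subtracting the zero reading removes each specimen's starting fluorescence. The patient's sample rises by 800 units and the negatives by 100, leaving an excess of 700. Dividing by 30 puts that about 23 standard deviations above the negative mean.

My main question is whether another β-lactamase could supply those 700 units, since sputum often contains bacteria that make them. With an ordinary cephalosporin probe, that would be a serious problem. However, CDG-3's 7-methoxy and 2-cyclopropyl groups strongly hinder cleavage by common enzymes such as TEM-1, while BlaC's unusually accommodating active site accepts them. It would take a very large excess of such enzymes, or an unusual one, to match this signal. The negative sputa also contain respiratory flora and rise only slightly. I can't exclude an occasional false positive, but it isn't the likeliest explanation.

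I also wonder whether an hour in dithiothreitol could harm the enzyme, or whether residual reductant could generate background. BlaC is a serine hydrolase that doesn't depend on a disulfide, and the negatives receive the same treatment, so any chemical background is already in their 100-unit rise.

I'd report a background-corrected rise of 700 units in 10 minutes, or 70 units per minute on average, with the raw rise eight times that of the negatives. That is far above an illustrative cutoff of 190 units, the negative mean plus three standard deviations. I'd call it a positive screen and refer the patient for confirmatory nucleic acid testing and culture.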